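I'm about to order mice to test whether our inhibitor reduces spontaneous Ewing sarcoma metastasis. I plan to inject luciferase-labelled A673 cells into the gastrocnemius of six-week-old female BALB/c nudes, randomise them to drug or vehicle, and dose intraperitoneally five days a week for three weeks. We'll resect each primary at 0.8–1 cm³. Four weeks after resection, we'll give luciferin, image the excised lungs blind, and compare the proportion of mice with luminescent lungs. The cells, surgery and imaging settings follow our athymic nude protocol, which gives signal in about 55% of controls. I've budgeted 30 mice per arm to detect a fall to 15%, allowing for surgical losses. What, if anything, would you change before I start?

The calculation rests on 55% of controls having luminescent lungs. Detecting a fall to 15% takes roughly 25 evaluable mice per arm, so thirty is reasonable, provided that baseline carries over to this experiment.

The cells, surgery and imaging are unchanged. Resection can shed tumour cells as well as remove them, but that is already part of the baseline. Signal in excised lungs fades with time, though the established routine and blinding should keep that from favouring either arm. Repeated injections add stress and vehicle exposure, which both groups share. If the inhibitor slows the primary, surgery will come later, but resecting at matched size and imaging a fixed interval afterwards is a sensible way to compare spread at similar burden.

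The mice are what has changed. The protocol was established in athymic nudes, which usually means an outbred stock, whereas the order is for inbred BALB/c nudes. Both lack a functional thymus, so both should accept the graft. However, the host also supplies natural killer cells, macrophages and the lung environment, and these vary with genetic background. A large intramuscular inoculum can grow well even where isolated cells reaching the lung are cleared, so good primary take would offer little reassurance.

I cannot tell from this what the BALB/c rate would be, but the design has little slack. If controls fell to 25%, the same proportional drug effect would leave about seven positive mice against two, which would probably be inconclusive. A small pilot would estimate that rate poorly, and nothing in the question requires this background.

I would order the same athymic nude stock, from the same supplier, that produced the 55%, and keep thirty per arm and the rest of the plan. Before ordering, confirm the exact stock in the old purchase records. I am unsure whether BALB/c nudes would actually metastasise less, but quite sure that the gamble is unnecessary.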